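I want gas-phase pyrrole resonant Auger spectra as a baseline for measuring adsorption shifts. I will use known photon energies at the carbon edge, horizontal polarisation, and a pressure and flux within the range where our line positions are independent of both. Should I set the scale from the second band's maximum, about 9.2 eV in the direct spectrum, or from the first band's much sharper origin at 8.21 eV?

Space charge is the usual concern with a baseline like this, but your pressure and flux range disposes of it.

Both of your options transfer a label from one spectrum to another that is formed differently. Knowing a feature's value precisely helps only if you can still point to that feature afterwards. When the intensities around it are rearranged, a very precise number can get attached to the wrong thing.

Core excitation sets the nuclei moving, and at equivalent carbons it can lower the symmetry and activate additional modes. The first origin remains at 8.21 eV, but may no longer stand out, even at high resolution. Give its energy to a higher vibrational peak and your gas-phase kinetic energies will be too large, by one to a few tenths of an eV judging from typical spacings. You would then attribute that error to the surface.

I would start with the 9.2 eV peak, because the better reference is the band that resonance reshapes least, and in this kind of ring the second band can be much steadier than the first. The support for that is narrow, so confirm it. At each photon energy, compare both bands with a calibrated direct spectrum at the same resolution, adjusting only height and offset. If the second holds its shape, read the binding energy of its maximum from your direct spectrum, without substituting an adiabatic value. Slide each kinetic energy axis to put that maximum at hν minus this energy, and carry its precision and any leftover shape change into the error bars on your adsorption shifts.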